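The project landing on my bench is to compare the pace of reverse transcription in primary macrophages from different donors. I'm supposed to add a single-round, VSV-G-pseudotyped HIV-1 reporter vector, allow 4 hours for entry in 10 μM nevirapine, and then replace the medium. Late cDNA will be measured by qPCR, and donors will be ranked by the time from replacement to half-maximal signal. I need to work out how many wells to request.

Each late cDNA copy comes from a particle that survived the hold, resumed synthesis and got most of the way through it. My half-maximal times would thus combine the speed of synthesis with any wait before it resumes. A donor whose cells recover slowly from nevirapine could look like one whose cells support slow reverse transcription.

I can't dismiss that wait just because binding is reversible. In 293T cells, this kind of vector stays suppressed after the same dose and duration once the medium is replaced. Whether primary macrophages behave that way remains to be seen. The mechanism hasn't been identified either, although leftover drug is a real possibility at some 100 times the inhibition constant.

My first request will therefore cover a recovery test with four conditions. Two get the pulse, ended by either a single replacement or several washes. A third gets no drug, and a fourth stays in it. Harvesting each at 0, 2 and 4 hours after removal for late-cDNA qPCR takes twelve wells per donor before replicates. Reverse transcription is slow in macrophages, so I'll add later harvests in case even the untreated signal barely moves in that window.

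I'll judge each pulsed culture by when it starts rising above the continuously treated one, using the untreated curve to see what pace is normal. I won't demand an equal plateau, since some particles may decay while they wait.

For poor recovery, my first options are more washes, a smaller dose and a shorter hold. Whether any of them speeds things up is something I'd have to find out. Because inhibition depends on dose, I'd also confirm that a smaller one keeps cDNA low enough during the hold.

If both removals give a prompt restart, I'll proceed with the donor comparison. If only washing does, every donor's cells get washed. If neither does, I'll ease the pulse and repeat the test before ranking anyone.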